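Weigh out a milligram of arginine-rich calf histone, and you might think you have a milligram of the protein H3. Related histones purify with it, however, and can make up most of the powder, so your H3 dose is overstated.

Or ferment digested food with stool bacteria and credit them with all the acid above a water control. Some can arrive with the food, surviving dialysis for unknown reasons. Each time, one source gets credit for several.

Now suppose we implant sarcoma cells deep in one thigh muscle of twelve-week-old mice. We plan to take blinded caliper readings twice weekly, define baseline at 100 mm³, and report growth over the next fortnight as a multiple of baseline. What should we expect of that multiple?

The jaws close on muscle as well as sarcoma. Muscle is our extra histone, our ready-made acid, and it matters most at the start. With the denominator swollen, I'd expect the multiple to come out too small. For the thigh that's a suspicion, which paired imaging and caliper readings would settle.

For the mouse cheek we know that 100 mm³ by calipers can be almost no tumor, however carefully blinded or repeated. A starting sample rescues the fermentation, but our starting reading is itself the trouble. So obtain baselines by imaging, as automated left-right CT comparison does in the cheek, and divide only imaged volumes. Otherwise, randomize on a fixed day, compare later absolute sizes, and abandon the multiple.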